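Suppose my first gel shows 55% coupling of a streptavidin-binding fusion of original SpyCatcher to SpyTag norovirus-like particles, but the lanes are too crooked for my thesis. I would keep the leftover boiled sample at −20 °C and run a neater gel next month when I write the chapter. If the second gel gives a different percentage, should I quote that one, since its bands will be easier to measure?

No, a neater gel of an old sample is not a better measurement. With your two partners, prolonged storage after SDS denaturation makes coupling look more efficient than it was. People have learned this at the bench rather than from published figures. Bonds formed after boiling give the same band shift, so nothing in the picture would warn you.

Freezing at −20 °C needs checking before you rely on it. Boil the particles and Catcher separately in SDS buffer, mix them at your normal gel concentrations, and boil a real reaction alongside. Split both, running one set immediately and the other after a month in that freezer. Calculate conjugate signal divided by conjugate plus uncoupled capsid signal in each lane. The leftovers are trustworthy only if the control stays free of conjugate and the fresh and stored reaction values match.

For one figure, repeating the experiment is less work. Set up a new reaction under the same conditions, have a good gel waiting, load directly after boiling, and use that image and percentage in your thesis.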